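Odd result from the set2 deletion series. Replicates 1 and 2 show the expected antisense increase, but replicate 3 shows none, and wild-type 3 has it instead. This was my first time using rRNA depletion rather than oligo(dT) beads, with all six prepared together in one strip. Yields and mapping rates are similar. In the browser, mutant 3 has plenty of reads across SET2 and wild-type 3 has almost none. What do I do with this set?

Mutant 3 and wild-type 3 were almost certainly swapped, perhaps in the strip. Both SET2 coverage and antisense are reversed, which rRNA depletion wouldn't cause.

- Confirm with reads from the deletion marker or junctions, which should appear in the supposed wild type. Its SET2 coverage should be as low as in the other mutants, arguing against mixing.
- Check the sample sheet and indexes, and PCR genotype the source stocks in case the swap happened earlier.
- If it's a clean swap, relabel, document the correction and analyse all six. Check that replicates 1 and 2 alone give the same conclusion.

Relabelling is justified because genotype identifies the samples independently of your antisense result. If they look mixed, drop that pair and remake it from verified colonies.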